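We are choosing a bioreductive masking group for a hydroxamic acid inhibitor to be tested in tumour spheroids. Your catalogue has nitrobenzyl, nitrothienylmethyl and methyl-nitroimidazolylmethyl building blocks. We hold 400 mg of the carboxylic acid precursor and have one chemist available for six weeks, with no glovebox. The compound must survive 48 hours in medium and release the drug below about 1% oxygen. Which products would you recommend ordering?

Order the methyl-nitroimidazolylmethyl block as your lead, ideally 1 g of 5-(chloromethyl)-1-methyl-2-nitroimidazole, or the alcohol plus thionyl chloride. It has the best precedent for combining stability with hypoxic release. Confirm that it is the 2-nitro isomer. Its alkoxyamine is unstable, so attach this group by alkylating your hydroxamic acid.

I would add:

- 4-Nitrobenzyl bromide (5 g) lets you rehearse cheaply, although it releases less readily.
- Benzyl bromide provides a nonreducible control.
- O-(Tetrahydropyranyl)hydroxylamine, EDC and HOBt give the hydroxamic acid after mild acid deprotection.

Nitrothienylmethyl is a weak backup, because it can also release drug in normoxia.

Protect any nucleophilic nitrogens and convert half your acid, then alkylate 25 mg portions using potassium carbonate in DMF, which needs no glovebox. By week four, test 48 hour stability in complete medium and release in cells at 21%, 1% and 0.1% oxygen, since full activation may need well below 1%.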